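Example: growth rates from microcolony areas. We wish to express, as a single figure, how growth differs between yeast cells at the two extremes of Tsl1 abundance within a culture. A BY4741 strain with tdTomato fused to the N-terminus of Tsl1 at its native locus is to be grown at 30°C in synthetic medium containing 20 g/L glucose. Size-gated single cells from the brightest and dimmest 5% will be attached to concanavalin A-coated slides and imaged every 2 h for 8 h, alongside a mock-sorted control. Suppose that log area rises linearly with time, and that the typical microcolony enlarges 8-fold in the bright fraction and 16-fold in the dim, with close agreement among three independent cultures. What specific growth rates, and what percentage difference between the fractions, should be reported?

Let's begin with the slope. Because log area rises linearly, we can take the specific growth rate as the natural log of the fold increase divided by the elapsed time. An 8-fold increase is three doublings in eight hours, and a 16-fold increase is four. The twofold gap in final enlargement therefore represents just one extra doubling.

Before we attach a meaning to that, could the tag be producing the difference? Bright cells carry more tdTomato, so any burden would not cancel exactly. But to explain the result it would have to remove a quarter of their growth rate. Tsl1 is modestly expressed in glucose-grown cells, and even in the bright tail the tag should amount to a small fraction of one percent of total protein, far too little for that cost. The fusion might alter Tsl1 function, but both fractions carry the same allele, and Tsl1 is a nonessential regulatory subunit partly redundant with Tps3. A large growth defect from tagging it is unlikely.

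We should also ask whether area tracks biomass. If larger colonies piled up, we would underestimate their growth. At only three or four doublings, attached colonies should remain mostly flat, and substantial piling would bend the log plots, which are straight. A constant difference in cell size changes the intercept and leaves the slope alone.

So we report ln(8)/8 = 0.26 per hour for the bright fraction and ln(16)/8 = 0.35 per hour for the dim fraction, both based on area, corresponding to doubling times of 160 and 120 minutes. Our single figure is that the bright fraction's specific growth rate is 25% lower than the dim fraction's. We should name that reference explicitly, since the same result makes the dim fraction 33% faster than the bright.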